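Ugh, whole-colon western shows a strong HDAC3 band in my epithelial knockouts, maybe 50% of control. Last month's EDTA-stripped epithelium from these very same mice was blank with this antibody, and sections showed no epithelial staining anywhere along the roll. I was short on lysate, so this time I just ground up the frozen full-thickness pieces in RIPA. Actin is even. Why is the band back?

The band is almost certainly HDAC3 from the non-epithelial cells, and your knockout is fine. Full-thickness colon includes smooth muscle, fibroblasts, immune cells, vessels and nerves, all of which express HDAC3 and are untouched by an epithelial Cre. Last month's EDTA prep left most of those behind, whereas grinding the whole wall put them into the lysate. Half the control signal is entirely plausible, and even actin only tells you that you loaded similar amounts of protein.

The blank epithelial blot and negative staining along the roll, both from these same mice, are the right evidence for deletion. They also make regrowth of cells that escaped Cre a poor explanation. For reassurance, look back at your sections, where you should see positive nuclei in the lamina propria and muscle beneath the negative epithelium. If the knockouts are inflamed, infiltrating immune cells will add to the band, so I wouldn't read anything into the exact percentage.

For the figure, use last month's blot with the staining. If you need another blot, run any remaining epithelial lysate on a narrow-well gel, where 10 to 15 µg is usually enough. The frozen pieces won't strip cleanly because thawing ruptures the cells, so keep those for whole-tissue measurements. If you have spare blocks, more staining is the easiest way to get further evidence from these animals.

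With the next mice, open and rinse the fresh colon, incubate in calcium- and magnesium-free PBS with 5 to 10 mM EDTA for 30 to 45 minutes on ice, and shake hard to release the crypts. Pellet them, lyse in about 100 to 200 µL of RIPA with protease inhibitors, and sonicate briefly to recover nuclear protein. Freeze aliquots, and save the stripped wall too. Running both fractions with E-cadherin and vimentin as markers should show knockout HDAC3 confined to the wall fraction, with at most a faint epithelial band from contaminating cells.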